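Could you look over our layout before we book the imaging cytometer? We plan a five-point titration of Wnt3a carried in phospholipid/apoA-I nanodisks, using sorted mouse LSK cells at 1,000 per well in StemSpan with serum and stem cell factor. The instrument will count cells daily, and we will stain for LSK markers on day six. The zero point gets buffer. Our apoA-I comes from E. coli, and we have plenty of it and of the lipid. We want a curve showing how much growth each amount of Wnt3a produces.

Every step up your titration adds more disk along with more Wnt3a, and your zero point contains neither. That matters because empty phospholipid/apoA-I disks raise both total cell counts and absolute LSK numbers above buffer in six-day mouse LSK cultures. A curve anchored only to buffer could credit Wnt3a with growth supplied by its carrier, however accurately the instrument counts.

I would run the plate this way.

1. Assemble empty disks in parallel with the loaded ones, from the same lipid and apoA-I.
2. Give each loaded dose an empty partner containing the same amount of disk. How the carrier effect varies with dose isn't established, so measure it at all five points.
3. Keep the buffer wells, and make any residual detergent equal across the plate.
4. Seed and feed all wells alike, and follow them for the full six days. An early β-catenin stain cannot replace this, because empty disks cause no measurable rise at 24 hours and still expand the culture.
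5. On day six, record total cells and calculate absolute LSK number as the live cell count multiplied by the LSK fraction. Percentages alone can hide expansion.
6. Compare each empty dose with buffer. A consistent difference means that the carrier preparation is active at that dose.
7. Compare each loaded dose with its empty partner to judge what Wnt3a adds.

You may wonder why a disk with no cargo would increase growth. The mechanism is unknown. The disks themselves may promote it, or endotoxin accompanying the bacterially made apoA-I could be responsible. Your design is the same in either case, since both call for an empty preparation made from the same materials.

Plot both series with the buffer baseline, and report the gap between loaded and empty disks at each dose as the Wnt3a response.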